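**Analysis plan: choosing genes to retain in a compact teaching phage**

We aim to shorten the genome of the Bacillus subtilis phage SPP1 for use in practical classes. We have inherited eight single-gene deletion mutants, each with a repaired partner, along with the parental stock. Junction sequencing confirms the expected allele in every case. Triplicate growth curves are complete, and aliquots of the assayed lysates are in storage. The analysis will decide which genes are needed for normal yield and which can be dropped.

**Rationale.** Each decision assumes that a mutant and its partner differ only by the deletion. Junction sequencing cannot establish this. Plaque purification, passage and labelling errors can leave partners many coding changes apart, and triplicates inherit those changes. An extra defect in a mutant could make us retain a dispensable gene, while one in its partner could hide a useful gene's contribution. Genome comparison therefore precedes gene selection.

**Step 1. Sequence the assayed material.** We will obtain whole genomes from the stored aliquots and the parent without further amplification in culture.

**Step 2. Identify changes.** All reads will be aligned to one reference and examined for substitutions, indels and large deletions. Unmapped reads will be checked for foreign DNA. We will verify each deletion's extent and list regions that remain unresolved.

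**Step 3. Annotate variants.** We will record coding effect and frequency, where frequency = supporting reads / total reads at the position. Intermediate values will flag possibly mixed lysates.

**Step 4. Test each pairing.** This is the decisive check. Partners should have essentially the same near-fixed variants outside the repaired region. Numerous private variants on both sides will put their pedigree in doubt. Shared variants cannot by themselves explain a yield difference, but unshared ones might.

**Step 5. Score matching pairs.** Where only the deletion differs, we will assign the yield ratio to it, after considering overlapping and adjacent genes. The sequenced parent may serve as the control if it matches.

**Step 6. Resolve the others.** These pairs will be reconstructed from a single clone, sequenced again because construction can itself introduce variants, and reassayed. A mismatch will not count as proof that the original result was wrong.

**Reporting.** Pending genes will be listed with their measured ratios and a statement that only the target was verified and other mutations remain possible causes. There is too little evidence to predict how many pairs will fail, so we will budget for reconstruction after Step 4.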